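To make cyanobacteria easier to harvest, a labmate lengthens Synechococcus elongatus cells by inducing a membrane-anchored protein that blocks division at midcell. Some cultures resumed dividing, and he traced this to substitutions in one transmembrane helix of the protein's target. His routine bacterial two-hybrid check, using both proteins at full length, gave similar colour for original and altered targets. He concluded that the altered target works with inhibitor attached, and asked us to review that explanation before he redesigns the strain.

He should check that the inhibitor still reaches midcell before designing around tolerance. A helix substitution can prevent recruitment in the native organism while full-length proteins still give their usual two-hybrid colour. Evidence for this is narrow and does not come from cyanobacteria, so his own cells must decide.

He needs fully segregated native-locus mutants, because any remaining wild-type chromosomes could supply target that recruits the inhibitor. Using fluorophores distinguishable from the photosynthetic pigments, he should image inhibitor and a separate ring marker, then divide inhibitor-positive rings by all marked rings. A blot must show comparable amounts of intact fusion before empty rings count as failed recruitment.

Next he should trim the inhibitor to a stable piece that still finds midcell in wild type, regardless of whether it lengthens cells. If he obtains one, he should test it against each target beside the complete inhibitor, and confirm by co-immunoprecipitation from Synechococcus.

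Empty rings, weaker fragment binding and normal length without inhibitor would indicate impaired recruitment. Occupied rings would keep tolerance plausible, while short cells would suggest activation.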